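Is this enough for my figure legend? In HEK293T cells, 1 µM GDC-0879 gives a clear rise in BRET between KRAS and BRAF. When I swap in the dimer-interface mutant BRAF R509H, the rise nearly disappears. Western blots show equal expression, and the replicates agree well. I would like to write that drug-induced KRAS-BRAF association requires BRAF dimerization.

Best answer: Not yet. Although R509H lies outside the pocket, expect it to weaken binding of type I inhibitors like yours roughly fivefold. Equal expression can therefore hide unequal occupancy.

Titrate GDC-0879 against an ATP-site tracer by TR-FRET on both purified kinase domains, avoiding ligand depletion. Use each protein's own tracer Kd in Ki = IC50 / (1 + [tracer]/Kd). If the mutant's Ki is higher, extend your cellular doses accordingly. Your legend is supported only if the response stays absent while the mutant is occupied and measurably fails to dimerize.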